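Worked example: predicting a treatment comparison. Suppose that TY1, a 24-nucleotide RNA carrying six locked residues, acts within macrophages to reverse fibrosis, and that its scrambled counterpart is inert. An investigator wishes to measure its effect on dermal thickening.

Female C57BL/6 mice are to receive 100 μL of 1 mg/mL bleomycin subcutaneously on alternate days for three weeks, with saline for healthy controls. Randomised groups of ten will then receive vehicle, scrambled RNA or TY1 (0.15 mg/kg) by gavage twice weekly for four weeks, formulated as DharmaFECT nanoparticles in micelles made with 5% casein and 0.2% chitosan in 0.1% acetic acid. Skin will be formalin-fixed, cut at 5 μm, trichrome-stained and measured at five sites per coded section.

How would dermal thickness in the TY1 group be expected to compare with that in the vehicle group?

An RNA that reverses fibrosis should leave the dermis thinner than vehicle does. Could the gut destroy or exclude it first? That would be likely for naked RNA, but here the locked residues slow nuclease attack, the lipid and casein shield the cargo, and chitosan promotes mucosal contact and uptake. The target cells also help, because intestinal macrophages sample particles and can influence inflammation elsewhere, so TY1 need not necessarily reach the skin. Partial loss would limit the size of the benefit without changing its direction. The expectation is therefore a thinner dermis with TY1, shifted towards healthy values though not necessarily reaching them, while the vehicle and scrambled groups remain similarly thickened.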